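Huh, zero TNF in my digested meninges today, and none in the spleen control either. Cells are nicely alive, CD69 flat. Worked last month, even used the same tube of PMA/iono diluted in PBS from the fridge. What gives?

Your PMA/ionomycin has most likely gone off. Both are hydrophobic and lose activity when stored dilute in PBS, through sticking to plastic and degradation. Live cells with no TNF or CD69, even in spleen, point to failed activation.

Thaw fresh DMSO stocks and dilute into medium just before use. Run spleen for four hours with 50 ng/mL PMA, 500 ng/mL ionomycin and 5 µg/mL brefeldin A, alongside the old tube and an unstimulated well. Add matching wells without brefeldin for CD69, since it blocks CD69 from reaching the surface and can make a good stimulation look flat.

- If only the fresh mix works, bin the old tube and carry on.
- If CD69 rises but TNF stays absent, check that brefeldin went in at the start and is still good. Then check the TNF antibody and that you stained in permeabilization buffer.
- If neither mix raises CD69 without brefeldin, recheck the dilutions and try a new lot or a commercial cocktail.

Keep single-use DMSO aliquots at -20°C or below, protected from light, and discard leftover working dilutions.

If you have any unfixed meningeal cells left, restimulate them today with fresh reagent. The stained samples may still give you subset frequencies, but their TNF result is a technical failure. Get spleen working before using more mice.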